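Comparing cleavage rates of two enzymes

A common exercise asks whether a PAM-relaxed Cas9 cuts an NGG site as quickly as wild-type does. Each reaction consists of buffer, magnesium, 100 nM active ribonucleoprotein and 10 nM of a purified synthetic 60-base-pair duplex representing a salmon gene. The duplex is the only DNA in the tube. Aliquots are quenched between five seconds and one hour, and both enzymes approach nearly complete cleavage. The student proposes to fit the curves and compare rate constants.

The proposal is sound. Extra precautions become necessary when a reaction also contains a large excess of competitor DNA. Sheared genomic DNA in particular can suppress cleavage much more than the same mass of plasmid, lowering the wild-type plateau and holding relaxed variants at baseline. Under those conditions, each competitor requires its own titration, and rates alone can mislead.

Here the short target is the sole DNA present. Its sequence comes from a genome, but it brings no population of unrelated fragments to occupy the enzyme. Active ribonucleoprotein is in tenfold excess, and the high endpoints agree with that. There is no competitor to titrate.

Calculate Y as product divided by product plus remaining substrate, and fit Y = A(1 − exp(−k·t)), where A is the plateau and k is the observed rate constant. Add a second exponential only if the residuals clearly require it. Repeat with independently assembled reactions, then report the fitted values and the ratio of rate constants with its uncertainty. That ratio answers the question for this site and buffer.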